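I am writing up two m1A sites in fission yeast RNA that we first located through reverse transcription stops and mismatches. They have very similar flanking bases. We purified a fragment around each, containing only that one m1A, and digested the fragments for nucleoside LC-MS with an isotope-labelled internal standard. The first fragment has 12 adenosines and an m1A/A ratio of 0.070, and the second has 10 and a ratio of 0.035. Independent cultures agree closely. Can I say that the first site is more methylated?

Yes, you can. Ranking m1A sites goes wrong when the amounts are inferred from stops and mismatches, because reverse transcriptase can copy the modified base correctly at a rate that differs even between similar contexts. You used reverse transcription only to find the positions. Your quantities come from mass spectrometry of separate fragments, so that enzyme's behaviour does not enter the comparison.

Go ahead with the ordinary calculation, multiplying each m1A/A ratio by the number of adenosines in its fragment. The first site has 0.070 × 12 = 0.84 moles of m1A per mole of fragment, and the second has 0.035 × 10 = 0.35. A measurement error of roughly 10% is far too small to close that gap.

Calculate the values separately for each culture, and report their means and spread. In the methods, describe the fragment purification and the internal standard. You can then state that the first site is a little over twice as methylated as the second under your growth conditions.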